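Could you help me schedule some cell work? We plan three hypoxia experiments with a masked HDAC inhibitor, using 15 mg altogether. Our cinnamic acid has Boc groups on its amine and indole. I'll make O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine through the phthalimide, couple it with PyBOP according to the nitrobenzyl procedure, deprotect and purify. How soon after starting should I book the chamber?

Your date rests on a procedure written for one reagent working with its relative. Such a swap can leave the reaction sensible on paper while changing whether the reagent survives to take part, and every later booking inherits that risk.

Here the substitute, the nitroimidazolylmethyl hydroxylamine, is known to be unstable, though the nitrobenzyl procedure would give you no hint of it. Nobody has established why or how quickly it decomposes, so you can't count on same-day use. You could reach your chamber slot with nothing to test.

Make the hydroxamic acid first and attach the mask afterwards. Activate your protected acid with 1.5 equivalents of carbonyldiimidazole in dry THF for an hour, then stir with 2 equivalents of hydroxylamine hydrochloride for 18 hours. Deprotonate the isolated product with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloromethyl nitroimidazole, and allow 18 hours at room temperature. Start with 1.0–1.1 equivalents of each. The chloride is a potent alkylator, and hydride in DMF can run away, so work small and never heat it. Allow for both overnight reactions plus deprotection and purification, and book once a pilot alkylation approaches the expected 70–85%.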